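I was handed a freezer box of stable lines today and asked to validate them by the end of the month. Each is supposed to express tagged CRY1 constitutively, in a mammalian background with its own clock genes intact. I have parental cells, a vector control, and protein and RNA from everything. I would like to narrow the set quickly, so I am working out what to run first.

Normally I would blot for total protein and drop anything no higher than parental, but that could cost me working lines. CRY1 suppresses both its own transcription and its PER stabilizers, so the total might sink below parental despite abundant mRNA and stronger repression. The evidence for that is slim, but I can test activity directly. I will set no abundance cutoff, even for triage. Every line with a full-length tag band goes to DBP qPCR, and I will keep those whose DBP repeatedly falls by more than my control replicates vary.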